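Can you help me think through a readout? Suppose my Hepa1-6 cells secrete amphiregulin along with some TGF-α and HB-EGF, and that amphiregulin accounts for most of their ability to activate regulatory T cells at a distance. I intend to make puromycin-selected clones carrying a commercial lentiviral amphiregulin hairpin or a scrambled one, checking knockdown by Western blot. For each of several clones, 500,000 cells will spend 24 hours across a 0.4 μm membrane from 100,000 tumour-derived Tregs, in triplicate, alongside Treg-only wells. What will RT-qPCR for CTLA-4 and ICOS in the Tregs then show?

You would expect both transcripts to be highest in Tregs facing scrambled clones, lower with knockdown clones, and lowest in Treg-only wells. The membrane blocks the cells but lets secreted amphiregulin through.

That reading would be undermined if the hairpin also lowered TGF-α or HB-EGF, since all three act on EGFR. However, sharing a receptor does not make their mRNAs similar enough to share a hairpin target. Direct silencing would need a chance sequence match, and nothing here suggests one. Reduced autocrine EGFR signalling might lower them somewhat, but on your premise they supply only a minority of the activity, so even losing them could not explain most of the effect. Your scrambled clones cover transduction and selection, and using several clones guards against clonal quirks.

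The straightforward expectation holds. With good knockdown, CTLA-4 and ICOS mRNA should fall much of the way towards the Treg-only level, mainly through loss of amphiregulin, with residual amphiregulin and the other ligands probably keeping them somewhat above it.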